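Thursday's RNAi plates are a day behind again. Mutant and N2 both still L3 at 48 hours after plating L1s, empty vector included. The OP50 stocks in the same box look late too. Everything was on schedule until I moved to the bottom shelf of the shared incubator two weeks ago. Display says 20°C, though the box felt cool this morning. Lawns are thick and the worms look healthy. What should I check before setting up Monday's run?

Check the actual temperature on the bottom shelf, because your worms are almost certainly running cold. Both genotypes are late on both foods, and the delay began with the move. L3 at 48 hours is about what you'd expect at 16 to 17°C, and the display only reports the temperature at its own sensor.

Put a thermometer probe in a 50 mL tube of water beside your box, and another on your old shelf, after checking that the two agree. Let them settle for a few hours, then read them late in the day and first thing in the morning. A data logger or min/max thermometer left over the weekend is better still, as it catches overnight dips. Look for a stopped fan, boxes blocking circulation, or your box sitting against the cooling surface or cold air outlet. Ask whether anyone has been changing the settings, too.

If the shelf is cold, move to a spot that holds within about half a degree of 20°C, and leave the shared set point alone, since raising it would warm everyone else's plates. If both shelves are cold, use another incubator until this one is recalibrated or serviced. You can confirm the fix by splitting one batch of N2 L1s between the bottom shelf and the new spot. At a true 20°C, they should be around late L4 at 48 hours.

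Only if the temperature holds at 20°C and both sets still lag would I look at something the plates share, such as a new batch of peptone or cholesterol. Borrowing a few plates from a neighbor will test that.

For Monday, move the parent stocks now so that you have gravid adults to bleach, and let refrigerated plates reach 20°C before adding L1s. Repeat any timing or quantitative comparisons from the past two weeks rather than pooling them with earlier runs, because temperature can also change RNAi phenotypes.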